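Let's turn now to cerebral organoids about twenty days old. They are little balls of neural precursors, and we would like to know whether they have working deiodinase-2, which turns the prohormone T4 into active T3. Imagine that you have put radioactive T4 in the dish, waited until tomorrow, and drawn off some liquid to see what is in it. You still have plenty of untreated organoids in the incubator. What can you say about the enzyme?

If you found no T3 and hurried to write "no enzyme," you could be dismissing tissue that has plenty. You sampled outside the cells, and the reaction happens inside. The product has to survive and get out before you can see it. Precursors may hang on to their T3, though that idea still needs testing, and these organoids also have deiodinase-3, which breaks T3 down.

So take your spare organoids and sonicate them on ice. Now export no longer matters. Then add unlabeled T3, starting at 10 nM. Why add the very thing you hope to detect? Your detector sees only radioactivity, and the unlabeled molecules keep deiodinase-3 busy.

For a first try, give the sonicate your tracer, 1–2 nM T4 and 20 mM dithiothreitol for one to three hours at 37°C. Add cold methanol to the whole tube, spin it, separate the products, and count T3 against a blank without tissue. That tells you what the enzyme is capable of. We don't know at what age organoids start releasing detectable T3, so whenever the liquid comes up empty, check a sonicate.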